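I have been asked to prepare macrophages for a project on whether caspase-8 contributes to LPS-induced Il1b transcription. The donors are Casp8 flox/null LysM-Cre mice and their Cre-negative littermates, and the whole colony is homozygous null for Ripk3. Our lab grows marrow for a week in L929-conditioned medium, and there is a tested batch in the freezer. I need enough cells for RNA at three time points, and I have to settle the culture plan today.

Early myeloid progenitors need caspase-8, which restrains RIPK3-dependent necroptosis, so a conditional knockout culture can end up consisting of cells that escaped deletion. A flox/null genotype may encourage this, because one excision removes the only working copy while the cell is still vulnerable. With necroptosis intact, I would ask for flox/flox LysM-Cre donors and use 100 ng/mL recombinant M-CSF. I would pilot that too, since labs have had mixed results and the timing explanation is untested.

These mice have no RIPK3, though. A progenitor that loses caspase-8 early cannot die by that route, so escapers lose their advantage. The null allele should simply do its usual job of making deletion more complete. I have no reason to rebreed or change the medium.

I will grow both groups in the same batch of L929 medium, replate on day 6 and stimulate on day 7. As with any conditional line, I will confirm deletion in the differentiated cells by PCR and immunoblot. My conclusions will apply to caspase-8 in the absence of RIPK3.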